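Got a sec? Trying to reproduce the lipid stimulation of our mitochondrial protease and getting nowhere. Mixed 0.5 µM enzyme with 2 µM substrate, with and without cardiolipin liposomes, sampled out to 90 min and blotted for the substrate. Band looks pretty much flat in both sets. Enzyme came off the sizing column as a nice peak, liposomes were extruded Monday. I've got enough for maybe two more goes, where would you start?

I'd start by checking that the enzyme is active at all. With both sets flat, you haven't really tested the lipid effect, and a nice sizing peak doesn't establish activity. These are my suspects, in order.

1. The reaction is missing something. Compare your buffer with the one that worked originally. An ATP-dependent protease typically needs 2 to 5 mM ATP, 5 to 10 mM MgCl2 and, over 90 minutes, a regenerating system such as creatine phosphate and creatine kinase. A metalloprotease needs its metal, usually zinc, and no EDTA. Check for inhibitors left from purification too.

2. The prep is inactive. Confirm that the peak eluted at the expected oligomer size, clear of the void, and compare it with an old active aliquot if one exists.

3. The blot is hiding turnover. At 2 µM, a 10 µl load is 20 pmol, easily enough to saturate a western. Try 10 to 20 ng per lane, or use Coomassie, which also shows fragments. If your substrate has a disordered tail, a short clip could also go unseen, since the rest runs at nearly the same height and still binds most antibodies.

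4. The substrate or liposomes differ from the original. Match the construct, tag position and lipid composition. Use fresh liposomes from unoxidised cardiolipin, and watch for cloudiness, since millimolar magnesium or calcium can aggregate them.

Before spending either go, rerun any leftover samples at lower loading beside 100, 50 and 25% of time zero. That costs no enzyme and shows whether you could see a loss. If the substrate has a terminal tag, probe for that too, since a clip at that end would remove it.

Use the first go for 10 µl reactions under the original conditions, testing your substrate and a known one (beta-casein suits many of these proteases), each with and without liposomes. Include no-enzyme controls and sample at 0, 30, 90 and 240 minutes.

If only the control substrate is cut, check yours for a short clip by intact mass. If it really is uncut, spend the last go on fresh substrate and a cardiolipin titration, including liposomes without cardiolipin. If yours is cut, repeat with time points around the early loss, where stimulation shows best. If neither is cut, make fresh enzyme before trying again.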